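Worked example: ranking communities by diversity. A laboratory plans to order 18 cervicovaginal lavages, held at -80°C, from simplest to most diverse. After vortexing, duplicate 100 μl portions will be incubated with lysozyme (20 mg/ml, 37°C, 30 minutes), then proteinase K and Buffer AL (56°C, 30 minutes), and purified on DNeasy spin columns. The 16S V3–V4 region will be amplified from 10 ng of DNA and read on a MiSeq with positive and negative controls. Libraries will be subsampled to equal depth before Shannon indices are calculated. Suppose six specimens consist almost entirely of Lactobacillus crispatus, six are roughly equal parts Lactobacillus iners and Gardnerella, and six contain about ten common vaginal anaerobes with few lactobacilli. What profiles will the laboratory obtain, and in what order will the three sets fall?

Shannon diversity depends on the number and evenness of taxa recovered, so unequal lysis is the relevant concern. Lactobacilli and some Gram-positive anaerobes have resistant walls, and without bead beating they may yield less DNA than organisms such as Prevotella. However, concentrated lysozyme followed by proteinase K and Buffer AL is a standard Gram-positive treatment, and residual biases of roughly twofold or threefold are more plausible than wholesale losses.

Such biases are too small to reorder these sets. A nearly pure L. crispatus specimen remains dominated by it even if half the cells stay intact. A threefold bias turns an equal pair into 75:25, lowering the index only from 0.69 to 0.56. For ten anaerobes to fall below that pair, one would have to supply roughly 85–90% of reads, requiring a far greater distortion.

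The laboratory should therefore recover the expected profiles, with modestly shifted proportions. The L. crispatus set will be simplest, with a natural-log Shannon index near zero. The L. iners and Gardnerella set will follow at roughly 0.6–0.7, and the mixed anaerobic set will be most diverse, at roughly 1.8–2.3 depending on evenness.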